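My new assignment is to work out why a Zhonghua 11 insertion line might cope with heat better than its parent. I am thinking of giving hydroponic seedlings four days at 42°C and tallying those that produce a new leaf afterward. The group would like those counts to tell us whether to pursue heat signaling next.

A quick win for the insertion line could have me crediting heat signaling for plain water saving. These shoots dry out despite submerged roots. Saturated air helps the parent survive and cuts into a water-conserving mutant's lead.

So I will heat both lines at 65% and 100% humidity, log leaf temperatures, and extend the exposure if nearly all survive. I will also track leaf relative water content through 36 hours. Wetter leaves with a shrinking lead will send me toward water loss, while a lead that persists at saturation will justify trying signaling.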